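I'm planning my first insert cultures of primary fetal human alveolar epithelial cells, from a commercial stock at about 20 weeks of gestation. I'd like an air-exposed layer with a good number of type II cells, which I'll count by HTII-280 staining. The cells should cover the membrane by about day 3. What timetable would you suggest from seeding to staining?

Keep both chambers filled for 7–14 days, even though the sheet closes much sooner. Type II cells accumulate after confluence and become more numerous submerged than in air, so lifting on day 3 probably leaves fewer. Throughout, use alveolar epithelial cell medium with CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10 and Jagged-1 peptide. Submerged numbers peak around day 14 and then fall, so wait no longer. After a day-14 lift, the population persists, junctions look better developed and cellular surfactant lipid rises. Remove the apical medium then, and stain 7–14 days later.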